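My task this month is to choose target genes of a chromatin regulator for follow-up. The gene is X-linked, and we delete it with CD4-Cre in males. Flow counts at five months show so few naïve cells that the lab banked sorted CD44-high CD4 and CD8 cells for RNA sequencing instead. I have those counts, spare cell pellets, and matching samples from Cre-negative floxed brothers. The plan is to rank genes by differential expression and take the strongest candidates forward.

Any ranking depends on the banked cells being mutant. With the naïve pool so depleted, I should first suspect that rare undeleted cells have expanded into the CD44-high gate. Sequencing them would hide real targets and could give me a list of responses to lymphopenia.

I will hold the libraries and test the spare pellets by PCR for floxed and deleted alleles. I also want fresh naïve, CD62L−CD44+, and CD62L+CD44+ sorts of both lineages from young and five-month-old males.

For mixed samples, I will use qPCR. ΔCt is the floxed exon's Ct minus that of an unaffected locus, and subtracting the brothers' ΔCt gives ΔΔCt. Males have one copy, so r = 2^(−ΔΔCt) directly estimates the fraction of undeleted cells. The mutant count is the subset count times (1 − r).

Substantial retention would mean that mutants are being replaced and that these pellets are unsuitable for finding targets. I would then sequence a subset with confirmed deletion from young mice, alongside the same subset from controls. Youth alone will not guarantee deletion.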